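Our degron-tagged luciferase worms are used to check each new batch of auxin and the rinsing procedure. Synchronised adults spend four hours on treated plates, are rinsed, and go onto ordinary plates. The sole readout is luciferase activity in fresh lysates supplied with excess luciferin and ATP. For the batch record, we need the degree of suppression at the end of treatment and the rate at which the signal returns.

1. Use the rinse as time zero for recovery. Separate onset mapping matters when a downstream function, such as swimming, lags protein loss and can fail after washout. Light output directly reports this enzyme's activity, so it has no such lag.
2. Sample at the rinse and at intervals over two days, since resynthesis may be slow.
3. Divide light per worm by the age-matched untreated value to allow for ageing.
4. Record one minus the starting ratio as suppression, and plot the ratios against time to obtain the recovery rate.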